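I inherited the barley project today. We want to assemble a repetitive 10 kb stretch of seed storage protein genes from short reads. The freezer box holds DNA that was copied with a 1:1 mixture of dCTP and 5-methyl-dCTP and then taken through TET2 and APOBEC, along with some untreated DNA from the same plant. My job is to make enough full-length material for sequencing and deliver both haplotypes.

These molecules get their signatures during copying, when each cytosine position randomly receives a methylated or plain base. TET2 protects the former, and APOBEC turns the latter into uracil. With the signatures fixed, I would naturally reach for ordinary dNTPs, but at 10 kb that could leave me with almost no full-length product.

So I need 5-methyl-dCTP again, in the PCR itself. It can rescue amplification, and because it pairs with G, my signatures survive. It might stabilize the AT-rich duplex, but the mechanism is unknown.

I will choose a long-range polymerase that reads uracil and accepts the methylated nucleotide, and check that my primer sites resist conversion or convert predictably. Each 50 µl gets template, enzyme, 1× buffer, about 2 mM total magnesium, 0.3 µM of each primer, 200 µM each of dATP, dGTP and dTTP, and 100 µM each of dCTP and 5-methyl-dCTP.

After two minutes at 94 °C, I will cycle through 15 seconds at 94 °C, 30 seconds of annealing, and 10–15 minutes at 65–68 °C. The methylated product may need stronger denaturation.

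The evidence is qualitative and limited to one human region, so barley gets a parallel tube with ordinary dNTPs. I will sample both between cycles 15 and 30 and take the earliest adequate full-length band. If yield is weak, I will change the methylated fraction first and the extension temperature second. I cannot count on cooler extension alone.

I want at least 100-fold coverage per template, plus reads from the untreated DNA to restore the original bases. Then I will confirm 40–60% conversion, count templates by distinct signatures, and flag haplotype switches as chimeras. With roughly seven substitutions per 10 kb molecule, each haplotype needs a consensus of ten or more templates. I will label leftovers as artificially methylated, since that may affect digestion, cloning or direct long-read basecalling.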